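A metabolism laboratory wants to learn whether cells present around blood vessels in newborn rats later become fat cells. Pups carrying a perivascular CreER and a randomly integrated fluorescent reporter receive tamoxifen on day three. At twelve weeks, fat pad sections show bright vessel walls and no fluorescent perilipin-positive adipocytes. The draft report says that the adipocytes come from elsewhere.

**1. How does an adipocyte come to be scored as positive?**

Cre must switch on the reporter, and the product must remain detectable after differentiation. Bright vessels establish this only for vessel cells. Dark adipocytes could still be descendants.

**2. Would agreement from another driver settle the matter?**

It would not, because the reporter's limitations remain. In young mice, P0-Cre and Wnt1-Cre can each activate CAG-CAT-EGFP in olfactory supporting cells without visibly labelling receptor neurons. Pairing P0-Cre with ROSA26-lacZ does label a fraction of those neurons. Experience differs among laboratories, so you must find out whether anything similar affects your rats.

**3. What would make the negative credible?**

Repeat the cross using a ROSA26-targeted reporter with a different promoter. Detect both reporters by antibody against Cre-negative controls. Then validate each in two ways. After early ubiquitous recombination, labelled adipocytes divided by perilipin-positive cells should approach 100% at twelve weeks. With a broadly expressed CreER induced on day three, recombination should also be efficient in the adipocyte lineage. If either test fails, that reporter cannot exclude a perivascular origin.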